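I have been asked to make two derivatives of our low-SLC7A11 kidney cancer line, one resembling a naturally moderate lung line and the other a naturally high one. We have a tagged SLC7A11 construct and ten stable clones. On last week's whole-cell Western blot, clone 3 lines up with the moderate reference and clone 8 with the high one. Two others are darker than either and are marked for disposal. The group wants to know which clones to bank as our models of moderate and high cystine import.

What these models have to share with the lung lines is transport, and my blot counts SLC7A11 wherever it sits in the cell. To reach the surface it needs SLC3A2, which other amino acid transporters already use. Probably because of that competition, added SLC7A11 tends to deliver less uptake than the same amount of endogenous protein, even at moderate expression. So clones 3 and 8 may both fall short, and I should rescue the two dark ones. A strong SLC3A2 band or a rise over parental uptake would not tell me that all the added protein works.

First, I will plate the clones, the parent and both references together in 12-well plates. The cells must be unstressed, since peroxide raises uptake and glutamate depletion lowers it.

Next, each well gets medium with 5 µM cystine and 0.04 µCi of [14C]cystine, for a time I have confirmed is in the linear range. Erastin wells will check specificity, and parallel wells will give cell number and total protein.

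After washing, lysing and counting, I will divide each line's background-corrected counts per cell by the parent's. Roughly two- to fivefold is moderate and tenfold is high, but my own references set the targets.

I will bank and label the clones that hit those targets, however heavy their bands look. If none gets there, I will make stronger expressers.

To estimate our shortfall, I will divide uptake per unit of total protein by normalised band intensity and compare clones with references. I cannot borrow a correction factor, because the evidence comes from a few lines with C-terminal tags and the competition is unproven. If we need the cause, I can measure surface SLC7A11 and try adding SLC3A2.

Finally, I will check each clone against its reference in 1 mM hydrogen peroxide, where moderate uptake can protect and high uptake can increase death.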